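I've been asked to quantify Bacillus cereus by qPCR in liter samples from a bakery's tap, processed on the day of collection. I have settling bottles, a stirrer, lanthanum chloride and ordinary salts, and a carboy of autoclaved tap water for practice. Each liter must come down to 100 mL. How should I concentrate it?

Lanthanum flocculation suits the equipment, but rehearsing in the carboy would test a different liquid from the one I care about. Where the sample supplies part of the chemistry, a pretreated stand-in can hide a shortcoming of the real material.

Lanthanum alone can work in autoclaved tap water and give no enrichment in fresh, probably owing to insufficient alkalinity. I'd trust the method and undercount the bakery's bacteria.

I'll therefore start with 1.68 g of sodium bicarbonate per liter (20 mM), which greatly helps capture, and skip pH adjustment between 7 and 9, which doesn't. Next comes lanthanum chloride to 0.2 mM, 20 minutes of mixing and 60 of settling, and removal of the upper 900 mL. Species respond differently, so my rehearsal will use B. cereus in fresh bakery water, measuring both phases and aiming for over 60% in the flocs.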